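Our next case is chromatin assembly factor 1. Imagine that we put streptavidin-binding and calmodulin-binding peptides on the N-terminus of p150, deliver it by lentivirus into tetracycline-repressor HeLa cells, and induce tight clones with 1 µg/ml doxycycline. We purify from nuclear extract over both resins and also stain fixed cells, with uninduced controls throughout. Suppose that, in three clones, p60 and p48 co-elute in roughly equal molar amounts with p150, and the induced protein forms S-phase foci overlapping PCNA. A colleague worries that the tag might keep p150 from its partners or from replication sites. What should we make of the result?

We can weigh our colleague's worry by asking what an obstructive tag would produce. If it blocked assembly, we would recover p150 with little or no p60 or p48. If it blocked recruitment, we would see the induced protein spread through the nucleus, or stranded in the cytoplasm, while PCNA formed foci without it. The concern is reasonable beforehand, particularly because the N-terminal region of p150 contributes to PCNA binding, but our experiment tests both predictions directly.

We find instead that both partners stay with p150 through two different affinity steps in roughly equal molar amounts, as expected for the three-subunit CAF-1 complex. If only a small minority of the purified p150 could assemble, it would greatly outnumber its partners. We also find the induced protein at PCNA foci during S phase, which is where CAF-1 deposits histones on newly replicated DNA. The uninduced controls let us recognise background binding to the resins and background staining, and agreement among three clones makes a peculiarity of one integration site very unlikely.

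We have not measured the rate of nucleosome assembly, but we do not need it to answer a question about partners and location. We conclude that tagged p150 assembles with p60 and p48 and reaches replication sites, and we can go ahead and use these lines to purify and follow CAF-1.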